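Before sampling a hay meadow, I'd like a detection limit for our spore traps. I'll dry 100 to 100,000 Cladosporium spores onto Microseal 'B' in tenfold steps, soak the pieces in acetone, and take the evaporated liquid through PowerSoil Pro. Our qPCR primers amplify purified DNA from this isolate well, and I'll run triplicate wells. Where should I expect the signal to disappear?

Primer mismatch is the usual first concern, but yours already work on this isolate. I'd look at the fact that the spiked surface stays outside the extraction. A limit measured through an extra recovery step includes all of that step's losses, and severe losses can swamp the whole dilution range.

With acetone as the go-between, you may see nothing even at the top of your series. Solvent soaking followed by extraction of the residue can wipe out the signal from this film, though we don't know how. You might then dismiss perfectly good traps as insensitive.

Bead-beat the spiked film instead, since this adhesive can take it and the yield is close to that of directly pipetted spores. Place a loose fold, 3 × 1 cm, in 800 µL of lysis buffer, and run two sets of three 45-second cycles at 4.5 m/s, cooling on ice after each. No firm limit is established, so replicate each load, include blanks and film-free aliquots, and take the smallest load that amplifies consistently.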